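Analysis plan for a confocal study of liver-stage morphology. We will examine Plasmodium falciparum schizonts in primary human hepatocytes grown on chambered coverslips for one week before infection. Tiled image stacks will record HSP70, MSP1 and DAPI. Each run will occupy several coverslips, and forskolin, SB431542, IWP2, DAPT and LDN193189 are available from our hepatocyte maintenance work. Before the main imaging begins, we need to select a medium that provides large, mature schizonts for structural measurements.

Selection will rest on parasite measurements, with schizont area as the primary endpoint. Host differentiation will not count toward it. The full five-compound cocktail preserves differentiation but supports schizont number and size poorly, despite containing three individually helpful compounds.

1. The reference will be serum-free Williams' E plus B27, which postpones the loss of permissiveness by about a week. Serum withdrawal alone does little.

2. Separate chambers will receive IWP2 at 0.5 µM, SB431542 at 10 µM, or DAPT at 5 µM. IWP2 is our leading candidate because it favors size, DNA content and MSP1. SB431542 mainly favors counts and MSP1, and DAPT favors counts and size. Forskolin and LDN193189 have no established benefit and will appear only in a full-cocktail arm.

3. Dosing will begin one day after plating, with daily renewal, and restart after the three-hour inoculation. Infected cultures will not return to conventional serum medium, which erases the IWP2 benefit.

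4. Within each run, all arms will share one donor, sporozoite batch and solvent concentration.

5. We will image five and seven days after infection, because size differences are not apparent on day three. Counts, HSP70-defined area, DAPI and MSP1 will be analyzed separately, with host nuclei counted to detect cell loss. We will measure about 100 schizonts per chamber and compare medians across at least three independent runs.

6. The deciding rule is that a mixture must exceed both the reference and its best single ingredient. Otherwise, we will adopt the better of those two.

7. CHIR99021 at 3 µM will check Wnt dependence. It should reduce day-five size while leaving counts unchanged.

Our expectation for the cocktail rests on limited evidence, largely from one strain, so we will report its performance here. Smaller combinations remain untested, and this design cannot exclude direct drug effects on the parasite.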